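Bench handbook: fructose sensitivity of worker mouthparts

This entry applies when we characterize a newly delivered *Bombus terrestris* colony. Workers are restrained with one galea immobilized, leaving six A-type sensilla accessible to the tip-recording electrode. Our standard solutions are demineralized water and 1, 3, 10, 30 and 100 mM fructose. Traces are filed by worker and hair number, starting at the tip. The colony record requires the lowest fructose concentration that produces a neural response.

1. **Use sensilla 1, 2 and 3 in every worker.** This choice matters most. Sensilla 4–6 fire more in water, and sorting cannot separate that activity from the main sugar neuron's. Omit them from threshold calculations even if the traces already exist.

2. **Do not restore the other hairs through a correction.** Nonstimulating sugars switch off water firing above roughly 10 mM. If fructose acts similarly, blank subtraction undercounts by up to the whole water response and can inflate the threshold. An additive position term cannot follow this changing background. Skipping the blank instead credits water spikes to fructose.

3. **Check the positions in a pilot.** The pattern is documented in only one subspecies and is not well replicated. Touch all six hairs with water, then run a lactose series to reveal how leftover background varies with concentration. Commit to the positions before seeing fructose results, so that those results cannot steer the choice.

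4. **Apply water, then the fructose series.** Rest each hair for at least three minutes between contacts to limit adaptation.

5. **Count from 0.1 to 1.1 seconds after the contact artifact.** This avoids the artifact and keeps counts comparable.

6. **Assign spikes by their intervals.** Shape is unreliable. The main neuron fires singly or in bursts with 5–10 ms spacing. A pair less than 2.5 ms apart includes another neuron's spike, which must be removed.

7. **Model each hair's counts without averaging.** Use `spikes ~ concentration + (1|bee) + (1|bee:hair)`, because contacts on the same hair and bee are related. Enter concentration as a factor and let residual checks guide the error distribution.

8. **Log two concentrations.** Enter the lowest that significantly exceeds water after multiplicity correction and the next one down, since step spacing limits precision. Label the result as a threshold for these sensilla, because the bee's behavioral limit may differ.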